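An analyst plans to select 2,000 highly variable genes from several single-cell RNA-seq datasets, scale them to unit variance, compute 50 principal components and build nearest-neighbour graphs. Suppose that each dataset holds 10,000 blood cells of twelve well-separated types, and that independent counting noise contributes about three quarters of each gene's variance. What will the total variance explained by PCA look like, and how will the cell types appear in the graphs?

It helps to follow what each step does to the variance. Scaling gives each gene one unit, so you have 2,000 units, of which roughly 1,500 are independent noise and 500 are biological. Twelve cell types differ along at most eleven directions, so if type accounts for most of the biology, those directions average roughly 45 units each. The noise is spread over all 2,000 directions.

One concern is that scaling gives noisy, weakly expressed genes the same weight as good markers, and that PCA then picks out chance correlations among them. With 10,000 cells and 2,000 genes, however, the largest noise components should carry only about 1.6 units each. A distinction between types would have to be tens of times weaker than average to be lost among them, which does not fit well-separated types.

Keeping 50 components also carries about 39 noise components into the distance calculation. Together these hold roughly 60 units, against about 500 of signal. Typical squared distances would be roughly 130 within a type and 1,200 between types. That noise will shuffle which cells of the same type are nearest neighbours, but will seldom make a cell of another type the nearest.

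You should therefore see the 50 components explain only about 25 to 30% of the total variance in each dataset, with around eleven strong components followed by a long, flat tail. The graphs should nevertheless show twelve clear groups with few edges between them, related types lying closer together. The low percentage reflects PCA discarding counting noise while retaining nearly all the cell-type structure, so the plan is sound and there is no need to add components to raise it.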